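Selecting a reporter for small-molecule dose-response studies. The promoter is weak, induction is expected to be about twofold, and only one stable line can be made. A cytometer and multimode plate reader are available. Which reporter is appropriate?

I'd use NanoLuc, ideally the destabilised NanoLuc-PEST version, on the plate reader. Its bright signal and low background suit a weak promoter, while rapid turnover helps reveal twofold induction. GFP could be lost in cellular fluorescence, and fluorescent compounds can mimic dose-dependent induction.

Use white plates, at least triplicate wells and a multiplexed fluorescent viability assay, read before lysis. Counterscreen hits against transiently expressed, constitutive NanoLuc-PEST to catch effects on the enzyme or its turnover.

Firefly luciferase is a cheaper alternative if the signal proves adequate. Choose mNeonGreen and cytometry only if you need to know what fraction of cells responds. In that case, if a compound brightens parental cells, set each dose's gate on parental cells given that dose.

Before committing your one line, test the construct transiently with a known inducer over 4 to 24 hours. Then make a pool or targeted integration to limit position effects.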